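Pathologists examine bird tissue to establish which stages of the parasite Leucocytozoon are present. One giant stage has a thick capsule, but a blood vessel stuffed with small stages looks much the same. Giant stages are therefore overcounted unless the wall is stained for smooth muscle and inspected for a vessel lining.

The difficulty is general: different objects can share an outline, and examining more of them does nothing to tell them apart. Consider a worked case.

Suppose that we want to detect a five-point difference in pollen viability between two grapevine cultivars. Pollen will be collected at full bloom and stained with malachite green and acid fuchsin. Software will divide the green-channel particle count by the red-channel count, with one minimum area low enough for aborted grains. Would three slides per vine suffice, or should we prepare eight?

This plan also names objects by their outlines, so any mimic will be miscounted in every replicate. The viable grain corresponds to the giant parasite, and the packed vessel to a small fuchsin-stained blob, probably expelled cytoplasm, common in certain cultivars. Blobs enter the green count but not the red. One per ten viable grains lifts 70% to 77%, exceeding the difference sought. Eight slides would simply estimate the wrong value more precisely.

Unlike the vessel, this mimic can usually be rejected by size, without another stain. Measure hand-classified objects from both cultivars. Set the red minimum below the smallest aborted grains, and the green minimum just below the smallest viable ones. Confirm against manual counts in each cultivar, then choose the number of slides from the variation in the corrected values.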